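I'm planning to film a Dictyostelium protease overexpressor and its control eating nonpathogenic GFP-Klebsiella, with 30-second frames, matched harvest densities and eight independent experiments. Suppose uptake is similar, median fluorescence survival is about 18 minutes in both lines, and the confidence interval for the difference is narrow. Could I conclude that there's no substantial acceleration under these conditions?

Best answer: A tie in a test for improvement raises the question of whether winning was possible. Gains get hidden when the control is already near the measurable limit. That happens with sparse Dictyostelium, which destroys Klebsiella in 3–5 minutes and needs growing to 2–5 × 10⁶/mL to make acceleration easier to see.

Your supposed control takes 18 minutes, though, which is 36 frames. A substantial speed-up would have plenty of space to appear, so further slowing is unnecessary.

Keep your cultures as planned. Compare areas under the survival curves, with experiments as replicates, and report no substantial acceleration under those conditions, giving your confidence interval.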